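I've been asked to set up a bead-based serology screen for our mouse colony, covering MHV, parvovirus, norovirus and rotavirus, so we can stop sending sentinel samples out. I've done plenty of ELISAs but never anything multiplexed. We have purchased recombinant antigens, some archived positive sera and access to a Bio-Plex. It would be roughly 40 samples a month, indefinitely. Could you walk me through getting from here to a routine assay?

I'd build an indirect IgG assay on MagPlex beads, essentially your ELISA with one bead region per antigen. Allow three to six months, including overlap with your current provider.

- Check antigen coverage first. Parvovirus needs both MVM and MPV VP2, ideally with NS1.
- Couple each antigen using EDC and sulfo-NHS, comparing 1, 5 and 10 µg per million beads. Add an anti-mouse IgG bead to confirm serum addition and an expression-host control bead to flag nonspecific binding.
- Freeze newly coupled beads in single-run aliquots at minus 80°C in ordinary storage buffer, since weeks at 4°C can push signals up or down for less stable antigens. First check that beads frozen overnight match refrigerated ones for each antigen. Don't refreeze, and plan to recouple about every six months, sooner if controls drift.
- Start with 2,000 beads per region per well and serum at 1:100 in PBS, 1% BSA and 0.05% Tween-20. Shake for an hour, wash on a magnet, then add PE anti-mouse IgG at 2 to 4 µg/mL for 30 minutes. Wash and read at least 50 beads per region.
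- Compare each bead alone and mixed to check for interference.
- Set provisional cutoffs at the mean plus three standard deviations of about 50 known negatives, then test ideally 10 to 20 positives per virus.
- Run one plate monthly with blanks, negatives and weak positives, splitting samples with your provider for at least three rounds.

Freeze single-use control aliquots now, since positive sera usually run out first and you'll need them to compare bead batches. Keep sending positives and equivocals out for confirmation, and use a commercial ELISA for any antigen that won't perform on beads.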